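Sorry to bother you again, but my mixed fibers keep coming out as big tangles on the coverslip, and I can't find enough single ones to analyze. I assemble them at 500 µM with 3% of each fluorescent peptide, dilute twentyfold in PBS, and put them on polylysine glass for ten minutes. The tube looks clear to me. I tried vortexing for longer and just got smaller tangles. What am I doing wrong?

Most likely the fibers are already entangled at 500 µM, and diluting afterward doesn't separate them. A clear tube can still hold plenty of micron-sized tangles. Try assembling at 50 to 100 µM, provided fibers still form there, then dilute to 2, 5 and 10 µM just before deposition. Skip the vortex, which breaks fibers without untangling them, and mix gently with a wide-bore tip.

The next suspect is PBS, because salt screens the repulsion that keeps fibers apart. Compare it with dilution into your assembly buffer or 10 mM phosphate. Ten minutes on polylysine may also collect too much material, so try one minute, rinse gently and keep the surface wet. If your fibers are positively charged, use clean bare glass, since polylysine repels them and you may be catching mostly clumps that settle.

To tell these apart quickly, image a drop in an uncoated chamber, focusing above the glass, before and after dilution. Tangles in the stock implicate assembly, tangles only after dilution implicate PBS, and free fibers in both point to deposition.

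If they persist, cut each label to 1%, since dyes can make fibers sticky, or spin at about 1,000 g for a minute and image the supernatant, bearing in mind that this selects smaller fibers. A simple tape-spacer flow channel also helps stretch fibers out.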